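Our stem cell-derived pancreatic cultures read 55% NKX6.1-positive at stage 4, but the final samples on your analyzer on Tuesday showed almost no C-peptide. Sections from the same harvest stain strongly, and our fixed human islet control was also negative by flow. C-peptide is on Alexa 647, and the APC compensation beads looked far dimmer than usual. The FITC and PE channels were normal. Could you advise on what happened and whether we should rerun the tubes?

The likeliest cause is a fault in our analyzer's red laser or its detection path, so yes, please rerun the tubes once we have checked it. Dim APC beads and negative islets, with normal FITC and PE, point to that channel, and your sections show that the cells contain C-peptide.

1. We should first run QC beads and compare the red channels with baseline. If all are dim, suspect laser power, alignment or delay. If only APC is dim, check its filter and the voltage in Tuesday's settings.
2. If QC passes, run fresh capture beads with your C-peptide antibody and with another APC antibody. If only yours is dim, and both should bind the beads, replace the conjugate and restain spare cells.
3. Once the beads look right, run the islet control, followed by your samples if it is positive. Record new compensation, since Tuesday's matrix is unreliable and reanalysis cannot recover the signal.

Keep the fixed tubes at 4°C in the dark. Alexa 647 usually holds for several days to a week, although tandem dyes may deteriorate sooner. If a repair is needed, use another cytometer or stain spare cells with a PE or Alexa 488 conjugate that fits your panel. Should the tubes have faded, counting C-peptide-positive cells in your sections will give a reasonable estimate for this harvest.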